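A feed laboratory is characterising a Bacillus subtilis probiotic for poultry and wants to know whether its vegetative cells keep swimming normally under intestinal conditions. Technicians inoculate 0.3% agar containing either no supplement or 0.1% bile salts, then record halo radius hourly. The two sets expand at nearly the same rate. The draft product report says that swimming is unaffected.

Expose the cells to bile in broth, then compare them in identical gels and in liquid. The reason follows from how a halo forms.

Cells multiply and swim through an agar network, so expansion rate can be written as R = f(M, G, A), where M is swimming behaviour, G is growth and A is gel resistance. Inferring M from R requires the other two to stay fixed. Yet 0.1% bile salts can soften the agar. A fall in A could thus imitate better swimming or, here, conceal poorer swimming. The evidence is only qualitative, so A cannot be corrected numerically. Check for softening by comparing bead sinking in sterile gels.

To fix A, gently wash mid-log cells grown with or without bile and inoculate matching bile-free plates at once. Check G with growth curves. Because M may now drift back to normal, read early and treat equal rates as inconclusive.

To eliminate A while maintaining exposure, film cells in their growth broths. Motile fraction and speed (path length divided by time) should carry most weight in the report.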